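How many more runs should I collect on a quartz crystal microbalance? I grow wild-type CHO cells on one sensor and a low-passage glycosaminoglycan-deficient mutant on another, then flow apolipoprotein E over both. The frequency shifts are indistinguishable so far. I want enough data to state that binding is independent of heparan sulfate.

The usual approach is to add runs and tighten the confidence interval, but that assumes the mutant sensor lacks heparan sulfate. Positive cells can overtake even low-passage cultures in weeks, and the crystal averages over them.

Each time you seed sensors, keep matching cultures to stain for heparan sulfate on measurement day. Use flow cytometry with 10E4, a dead-cell dye and a secondary-only control. Wild type should stain and the whole mutant population should not. If it is mixed, subclone by limiting dilution and rebuild that sensor with a confirmed negative clone.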